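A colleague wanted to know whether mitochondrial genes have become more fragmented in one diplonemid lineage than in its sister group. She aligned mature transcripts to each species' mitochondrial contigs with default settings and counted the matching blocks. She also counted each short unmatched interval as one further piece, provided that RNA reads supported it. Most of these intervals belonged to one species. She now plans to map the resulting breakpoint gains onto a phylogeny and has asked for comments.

The counts are not ready for the tree, because they may confuse editing with fragmentation. Clustered A-to-I and C-to-U changes often occupy module ends and cut alignments short. A heavily edited species can thus acquire apparent extra pieces, all with good RNA support.

For every interval, she should extract the genomic flanks of both adjacent modules in transcript orientation, taking a little more than the missing length. After converting G to A and T to C in DNA and cDNA, she should continue the alignments without gaps. In the original letters, mismatches must be genomic A to cDNA G or genomic C to cDNA T. Extensions of only a few bases are weak evidence, and leftover junctional T runs may be appended uridines. A convincing fit, checked against DNA reads, enlarges an existing module and removes one supposed breakpoint gain.

Remaining intervals need an equally tolerant search of all contigs and reads, and stay unassigned until located. A lineage can be both more edited and more fragmented, so she must settle each interval before recounting.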